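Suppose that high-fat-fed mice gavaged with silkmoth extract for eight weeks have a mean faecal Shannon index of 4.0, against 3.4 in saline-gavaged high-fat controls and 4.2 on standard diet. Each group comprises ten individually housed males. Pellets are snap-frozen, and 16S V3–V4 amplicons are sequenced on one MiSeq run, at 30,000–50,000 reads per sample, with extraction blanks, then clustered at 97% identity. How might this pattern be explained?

Shannon diversity reflects both the number of taxa and their evenness. Could limited sequencing have created the gap? Taxa missed at 30,000–50,000 reads are so rare that they contribute almost nothing to the index, which usually levels off within a few thousand reads. Depth might shift it by roughly hundredths, far short of 0.6, and all groups shared one run. Individual housing also makes each mouse an independent replicate.

The extract could supply fermentable material, restrain dominant bacteria, or alter food intake or bile acids, though the index cannot distinguish these routes. The likeliest explanation is that high-fat feeding made the community less rich or less even, and the extract offset about three-quarters of that fall in Shannon diversity.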